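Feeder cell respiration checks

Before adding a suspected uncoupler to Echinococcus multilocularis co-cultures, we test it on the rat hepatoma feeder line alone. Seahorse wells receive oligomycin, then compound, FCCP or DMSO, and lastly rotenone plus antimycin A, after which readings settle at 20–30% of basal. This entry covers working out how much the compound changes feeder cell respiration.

Residual oxygen consumption estimates the non-mitochondrial rate only when the inhibitors actually block respiration. Intact parasite germinal layer cells may show no inhibition, which leaves their mitochondrial share undetermined.

1. Inspect the final readings, since they justify the correction. These rat cells reach a low plateau, so the standard analysis applies.
2. Subtract each well's plateau from its earlier rates to remove non-mitochondrial consumption.
3. Compare corrected compound responses with DMSO and FCCP, because these show what no effect and known uncoupling look like on that plate.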